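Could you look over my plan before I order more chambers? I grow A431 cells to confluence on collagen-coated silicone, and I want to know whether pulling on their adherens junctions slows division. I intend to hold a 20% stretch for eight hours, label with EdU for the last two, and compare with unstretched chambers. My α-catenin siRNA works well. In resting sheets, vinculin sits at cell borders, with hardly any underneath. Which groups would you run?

Run vehicle, focal adhesion kinase (FAK) inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA, each static and stretched. Even with so little basal vinculin, stretch can activate FAK, whose growth signal can hide junctional inhibition. Add PF-573228, initially 10 µM, two hours before stretching and leave it in, treating static partners identically. Divide each stretched EdU fraction by its static match. Junctional inhibition predicts a ratio below one with the drug, returning toward one with knockdown. Results vary between laboratories, so check that stretch raises FAK phosphorylation in your cells and that the drug prevents this.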